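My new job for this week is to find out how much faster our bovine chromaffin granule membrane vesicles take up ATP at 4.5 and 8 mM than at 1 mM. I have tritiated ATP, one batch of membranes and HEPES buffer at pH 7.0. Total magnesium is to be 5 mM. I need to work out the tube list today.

The chloride concentration that gives peak ATP uptake in these vesicles rises nearly linearly with ATP when total magnesium is fixed. Any single KCl level would therefore favor one part of my comparison, and the ratios would depend on which level I happened to pick.

So I need three mixes. I'll put 5 mM KCl with 1 mM ATP, 20 mM with 8 mM, and an interpolated 12.5 mM with 4.5 mM. Potassium gluconate will make up the differences. Being generous with chloride would backfire, because uptake plunges past the optimum even while most of the potential signal holds.

ATP might hinder chloride binding to the transporter, though that is untested, or it might act by tying up magnesium. My tube list is the same either way.

I'll use magnesium acetate and keep sulfate and phosphate out, since a few millimolar of either halves uptake. Phosphoenolpyruvate is far more potent, so each 0.5 ml gets 0.5 mM creatine phosphate and 10 units of creatine kinase. I'll run each mix in triplicate with matched 1 µM concanamycin B blanks, making eighteen tubes.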